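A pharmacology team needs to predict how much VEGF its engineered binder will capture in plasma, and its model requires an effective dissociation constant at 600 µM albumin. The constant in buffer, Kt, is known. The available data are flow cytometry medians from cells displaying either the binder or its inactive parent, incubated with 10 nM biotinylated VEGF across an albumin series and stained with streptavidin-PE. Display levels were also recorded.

Write the fluorescence at albumin concentration A as

F = B + cDθ(A)E(A),

where B is background, c is a constant, D is display and θ is occupancy. E represents the extra brightness that concentrated albumin can give target-binding cells, with E(0) = 1.

For the parent, θ = 0, so it measures B and says nothing about E. Defining S = (F − B)/D gives

R = S(A)/S(0) = E(A)θ(A)/θ(0).

Treating R as retained occupancy would therefore overpredict capture whenever E exceeds one.

To isolate E, repeat the full series alongside an unrelated VEGF binder, with neither it nor the display tag binding albumin. Its occupancy is taken as constant, so R(reference) = E and

Q = R(candidate)/R(reference) = θ(A)/θ(0).

For mutually exclusive binding at free VEGF concentration T, θ = T/(T + Keff), where Keff = Kt(1 + A/Ka) and Ka is the albumin dissociation constant. Hence

Keff = (T + Kt)/Q − T.

This estimate is provisional, because evidence for E is sparse and its equality between proteins is assumed. Match occupancies below saturation and check a second reference. Before modelling, confirm Keff by titrating VEGF with and without albumin, fitting separate plateaus.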